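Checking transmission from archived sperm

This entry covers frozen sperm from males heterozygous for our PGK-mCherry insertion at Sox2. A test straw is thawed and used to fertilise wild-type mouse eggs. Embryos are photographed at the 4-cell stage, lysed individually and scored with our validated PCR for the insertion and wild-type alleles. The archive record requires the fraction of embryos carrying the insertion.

1. Use the PCR calls as they stand. Host gene timing matters when carriers are identified by fluorescence, because a PGK reporter at Sox2 can stay dark until the blastocyst stage. This assay detects DNA, which is present regardless of expression.

2. Exclude samples in which neither allele amplifies, because a failed reaction gives no genotype.

3. Divide carriers by successfully typed embryos and record the result. Expect about half, since the father is heterozygous. No further culture or stage correction is needed.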